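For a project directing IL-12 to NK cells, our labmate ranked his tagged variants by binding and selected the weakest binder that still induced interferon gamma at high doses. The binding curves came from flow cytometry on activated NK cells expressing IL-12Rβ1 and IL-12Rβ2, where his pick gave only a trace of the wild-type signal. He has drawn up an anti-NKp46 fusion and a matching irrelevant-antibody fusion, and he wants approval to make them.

The selection is sound. A binding rank can point to the wrong variant when it comes from one isolated receptor chain, since the other chain may still hold the cytokine on the cell and make an antibody redundant. His curves came from whole cells with both chains, so the variant really does lack capture, and it can still signal. He should make both constructs as drawn. He can then divide the control EC50 by the targeted EC50 to measure the benefit, and check that it disappears on responsive cells lacking NKp46.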